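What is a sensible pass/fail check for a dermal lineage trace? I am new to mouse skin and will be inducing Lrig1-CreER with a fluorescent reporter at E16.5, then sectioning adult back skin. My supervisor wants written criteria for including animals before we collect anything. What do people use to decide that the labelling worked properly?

Most people would first require a bright upper dermis and a blank reticular dermis, following the model of upper Lrig1+ and lower Dlk1+ lineages. Unfortunately, that rule discards the best-induced mice.

The territory grows with efficiency. When few cells recombine, label sits mainly in arrector pili and dermal papilla. When many do, papillary dermis is positive, the dermal sheath is richly labelled, and reticular fibroblasts carry label too. Even the largely negative adipocyte layer holds an occasional labelled Sca1+ cell.

Build your criteria from a pilot litter, since equal doses need not give equal recombination. In each compartment of each mouse, work out what proportion of PDGFRα+ cells carry the reporter, counting the sheath separately from cells between follicles. Test for leak in mice of the same genotype that never received tamoxifen. State explicitly that reticular label is not grounds for exclusion.

Avoid borrowing a numerical cutoff. This pattern rests on modest evidence, mostly from adult sections, so find the reticular range in your own colony.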